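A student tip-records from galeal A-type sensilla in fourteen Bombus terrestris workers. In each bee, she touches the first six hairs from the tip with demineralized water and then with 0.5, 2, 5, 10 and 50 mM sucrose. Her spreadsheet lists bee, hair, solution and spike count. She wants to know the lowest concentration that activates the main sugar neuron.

**1. What produces the spikes she has counted?**

Both sucrose and the water carrying it evoke spikes. Hairs 4–6 fire more to water than hairs 1–3, and sorting has not distinguished those spikes from the main sugar neuron's.

**2. Why can't she subtract each hair's water count?**

Even nonstimulating sugars suppress water firing above roughly 10 mM. If sucrose does too, then count(sucrose) − count(water) = sugar-driven spikes − suppressed water spikes. The response is underestimated, which can raise the threshold. An additive position term shares this fault, while ignoring the blank makes water firing look like sugar detection.

**3. How should she find the threshold?**

She should use only hairs 1–3 from every bee. Keeping hairs separate and concentration as a factor, she fits `spikes ~ concentration + (1|bee) + (1|bee:hair)`. She reports the lowest concentration significantly above water after multiplicity correction, along with the step below. Evidence for the positional pattern is limited to one subspecies, so she should confirm it in her water counts before examining the sucrose responses.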